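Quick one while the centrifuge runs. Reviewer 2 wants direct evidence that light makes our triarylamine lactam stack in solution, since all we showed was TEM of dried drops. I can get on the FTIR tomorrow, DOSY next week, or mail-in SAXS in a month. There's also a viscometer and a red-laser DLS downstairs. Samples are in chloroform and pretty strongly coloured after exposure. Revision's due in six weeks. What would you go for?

I'd book the SAXS now and run FTIR and viscometry this week. SAXS gives the most direct evidence of stacks in solution, but leaves you only two weeks to write.

- For FTIR, try 5 to 10 mM in a sealed 0.5 mm CaF2 cell, before and promptly after irradiation. Look for bonded N–H, if your lactam has one, and bonded carbonyl growing beyond a dark control of the same age. This is only supporting evidence, since oxidation and photogenerated chloride can also move those bands. Your colour suggests radical cations, and a few percent can alter the spectra of several times as many molecules, so free N–H loss gives only an upper bound on bonding. In triarylamine amides, ordinary stacks absorb near 3290 and 1655 cm⁻¹ and oxidised species near 3200 and 1566 cm⁻¹. Your lactam may differ, so check which bands track the colour.
- For viscometry, compare solvent, dark and irradiated samples at fixed temperature, limiting evaporation. A clear rise supports long assemblies, though short stacks may not register.
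- For SAXS, send the same three in sealed, foil-wrapped capillaries and look for rod-like scattering. Chloroform absorbs X-rays strongly, so ask for about 16 keV or higher, plus wide-angle coverage for the stacking distance. Check first that your assemblies survive the shipping time.

Keep the DOSY slot as a fallback, although radicals and slow tumbling may erase the aggregate signals, leaving you measuring monomer or nothing. I'd skip DLS unless absorbance at the laser wavelength is low, because heating distorts the sizes.

If SAXS slips, a viscosity rise alongside growth of the ordinary bonded FTIR bands and your TEM makes a reasonable reply. Use ethanol-free chloroform throughout, since ethanol competes for hydrogen bonds.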